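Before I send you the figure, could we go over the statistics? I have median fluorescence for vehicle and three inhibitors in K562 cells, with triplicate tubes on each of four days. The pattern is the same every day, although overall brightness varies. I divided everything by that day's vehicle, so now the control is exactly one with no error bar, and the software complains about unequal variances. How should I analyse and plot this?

Analyse the logs of the unnormalised medians, with day as a block. This handles the brightness differences without forcing the control variance to zero.

1. Log-transform the medians and average each triplicate, giving n = 4 days per condition.
2. Run a repeated-measures one-way ANOVA matched by day, followed by Dunnett's comparisons against vehicle.
3. Back-transform the differences and confidence limits to get fold changes.
4. Plot each inhibitor's four daily ratios on a log axis, with the geometric mean, its 95% confidence interval from the model, and a reference line at one.

Vehicle needs no error bar there, because its uncertainty is included in the comparisons. A companion panel of raw values joined by day would show how consistent the pattern is.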